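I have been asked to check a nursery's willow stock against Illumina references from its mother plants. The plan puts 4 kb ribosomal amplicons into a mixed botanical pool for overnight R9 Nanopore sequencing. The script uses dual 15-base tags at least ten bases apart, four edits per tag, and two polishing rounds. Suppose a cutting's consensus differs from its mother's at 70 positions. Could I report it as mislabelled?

Before blaming the object being tested, I need to know that the measurements all belong to it. Ours would be gathered by a forgiving identity check. Such checks let in outsiders, and outsiders can agree with each other, so I cannot count on their cancelling like random noise.

In this job the outsiders would be reads from other plants in the pool. They could pull the cutting's sequence away from its mother's and make me condemn good stock. Four edits can leave around 80 errors in 4 kb, roughly ten times as many as two edits, probably because of this mixing. Seventy differences would therefore establish nothing about the label.

Tag spacing and polishing will not protect a loose assignment. I will require both indexes at two edits and search the bin for other pooled taxa. I want 100 or more filtered reads, will accept no fewer than 30, and will get any extra by sequencing. I will also add amplicons from a few mother plants to the pool, subsample their Nanopore reads, and compare the resulting consensuses with their Illumina references to see whether that depth suffices. If a well-covered consensus changes between settings, I will base my report on the stricter one.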